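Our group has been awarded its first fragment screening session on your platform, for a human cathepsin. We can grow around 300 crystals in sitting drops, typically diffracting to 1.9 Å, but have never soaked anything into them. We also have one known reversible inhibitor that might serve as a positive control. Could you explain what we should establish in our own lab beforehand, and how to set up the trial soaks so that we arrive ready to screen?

The main things to establish are how much DMSO your crystals tolerate, for how long, and whether your inhibitor soaks in. Budget about 50 crystals.

1. Solve an apo structure and check that the site is free of crystal contacts, propeptide and blocking groups from purification. For a cysteine cathepsin, check for oxidation and try 1 to 2 mM fresh reductant.

2. Test 0, 5, 10 and 20% DMSO for one hour, three hours and overnight, with three crystals each. Premix with reservoir solution and add it away from the crystal. Judge by diffraction, choosing the strongest treatment that reliably retains about 2.2 Å.

3. Soak the inhibitor at 1 to 10 mM under those conditions. If it is absent, check solubility and inhibition at the crystal's pH, then shift the pH or seek another crystal form.

4. Test whether crystals freeze cleanly without extra cryoprotectant. If not, build it into the growth or soak solution to avoid washout.

5. Reproduce growth in the platform's plate type, seeding if necessary. Count usable drops, since each fragment needs its own.

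Confirm library size, solvent and transport with your local contact early, and test a plate's survival in transit. Bring the refined model, inhibitor, seeds and spare reservoir solution, and reserve 30 to 40 crystals for DMSO-only reference datasets for PanDDA.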